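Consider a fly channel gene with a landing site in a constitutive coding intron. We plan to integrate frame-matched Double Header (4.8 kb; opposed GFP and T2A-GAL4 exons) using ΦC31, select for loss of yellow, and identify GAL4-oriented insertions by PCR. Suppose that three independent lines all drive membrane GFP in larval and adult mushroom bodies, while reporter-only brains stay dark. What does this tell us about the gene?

Double Header was designed for landing sites in the coding introns of Drosophila genes. It relies on the host transcript passing through the intron, splicing into an artificial exon in the correct orientation and frame, and being translated as far as T2A, which releases GAL4. A constitutive coding intron, a frame-matched cassette and PCR-confirmed orientation meet those requirements.

One concern is that the 4.8 kb insert or its opposed GFP exon could distort transcription or splicing. Splice signals are directional, however, so the inverted exon is not recognised as an exon in the host transcript, and fly introns commonly accommodate several kilobases. Inefficient splicing would chiefly weaken the signal. Creating a false mushroom body pattern would require a new, tissue-specific source of translatable GAL4 RNA, which is unlikely from a promoterless cassette. The three lines share a landing site and cannot exclude that outright, but they do argue against an aberrant integration, while the dark controls exclude appreciable reporter leak.

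A channel also differs from a soluble protein in being made at the endoplasmic reticulum and needing correct folding and trafficking. Those properties can defeat an internal GFP fusion, but GAL4 is released during translation and does not need the truncated channel to work. Any trapping of GAL4 in the secretory pathway would cause missing signal, and the observed fluorescence shows that enough reaches the nucleus.

The result therefore indicates that the gene is transcribed, and its message translated, in mushroom body neurons, with reporting in both larvae and adults. Because GAL4 amplifies the signal and both it and GFP persist, brightness and timing are only approximate guides to native expression. The membrane GFP outlines the expressing cells, so it does not establish where the channel sits within them or whether they need it to function.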